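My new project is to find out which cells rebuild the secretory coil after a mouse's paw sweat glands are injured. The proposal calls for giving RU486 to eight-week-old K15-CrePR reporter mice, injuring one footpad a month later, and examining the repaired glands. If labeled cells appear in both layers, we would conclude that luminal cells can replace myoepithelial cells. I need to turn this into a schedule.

I could get that result without a single cell changing identity. Adult induction of this driver labels both layers of the coil, so surviving myoepithelial cells could make labeled replacements that I would credit to luminal cells. Cutting treatment to two days doesn't prevent this.

My schedule has to start with a test of the label. Dosing on postnatal days 5–9 is reported to mark only luminal cells with LacZ, but findings vary among labs. I'll try that window with our reporter and dose, keeping vehicle controls in other cages. On day 22 I'll stain for K8 and smooth muscle actin and count labeled cells in each layer. I need plenty of luminal label and almost none in myoepithelial cells or controls.

If I get that, the mice will grow up without more RU486. Nobody has established that the selectivity lasts, so I'll also stain uninjured glands and age-matched vehicle controls at the endpoint.

I'm replacing the eight-week induction with this pilot, and no injuries go on the calendar until a protocol passes.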